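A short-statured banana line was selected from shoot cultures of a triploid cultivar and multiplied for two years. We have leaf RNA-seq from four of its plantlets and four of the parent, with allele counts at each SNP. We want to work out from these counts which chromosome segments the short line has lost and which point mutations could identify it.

Consider an allele carried on one of three chromosome copies. If a proportion f of cells loses that copy, the average cell holds 1−f copies of the allele among 3−f. Its expected read fraction is therefore (1−f)/(3−f), approximately so in RNA.

Shoots arise from several cells, and subculturing distributes lineages unevenly, so each plantlet and organ has its own f. A sample with f = 1 gives zero, while one with f = 0 gives 1/3. Pooled equally, they give about 1/6, which looks heterozygous. Requiring agreement also discards the deletion, even if most of the line carries it.

It follows that each plantlet must be compared separately with the parent. At sites heterozygous in every parental replicate, seek complete or partial allele loss across neighboring genes. Where deletion is complete, surviving heterozygous sites should approach 1/2.

Four leaves cannot establish prevalence, so genotype each region in DNA from dozens of plants and several organs, with parental controls, and confirm copy number by digital PCR. Point markers lack support from neighbors and must identify every plant, so for those require agreement among all replicates.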